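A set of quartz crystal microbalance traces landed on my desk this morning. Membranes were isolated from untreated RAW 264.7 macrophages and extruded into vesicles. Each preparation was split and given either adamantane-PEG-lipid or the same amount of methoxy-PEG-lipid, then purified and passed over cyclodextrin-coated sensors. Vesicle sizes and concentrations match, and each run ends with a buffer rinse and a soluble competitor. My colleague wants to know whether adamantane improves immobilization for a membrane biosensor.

Could the tag have changed the macrophages as well as supplying a binding site? That happens when the living cells are cultured with it. Two days in 400 µM Ac4ManNAda leaves this line with extra CD11b and with CD86 and F-actin comparable to LPS treatment, although nitric oxide is not induced. Because free adamantane compounds mimic some of this and ManNAc does not, such work calls for separate tag and sugar treatments. Even membranes harvested from those cells might carry the differences along.

Here the membranes came from untreated cultures, and adamantane was added only after isolation. No living cell encountered it, and each pair of samples started with the same proteins. I can compare the two vesicle types directly.

1. I'll check that every trace has a stable buffer baseline and that temperature, flow rate and injection time agree between paired runs.

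2. I'll zero each trace just before injection and use the same normalized overtone throughout.

3. I'll read the frequency shift at a fixed time after the buffer rinse. The effect of the tag is the shift for adamantane vesicles minus the shift for methoxy vesicles, with a more negative value indicating more retained material.

4. I'll inspect dissipation as well. Intact vesicles form a soft, water-rich layer, so I will report the shifts themselves and avoid a mass conversion that assumes a rigid film.

5. I'll examine the competitor step, allowing for any shift caused by the solution itself. Release would support host-guest attachment, although vesicles held by many bonds may leave slowly.

6. I'll calculate the paired difference for each membrane preparation and give the mean with its uncertainty.

If the adamantane vesicles are consistently retained better, I can tell my colleague that the tag improves immobilization and that the sensor work can proceed.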